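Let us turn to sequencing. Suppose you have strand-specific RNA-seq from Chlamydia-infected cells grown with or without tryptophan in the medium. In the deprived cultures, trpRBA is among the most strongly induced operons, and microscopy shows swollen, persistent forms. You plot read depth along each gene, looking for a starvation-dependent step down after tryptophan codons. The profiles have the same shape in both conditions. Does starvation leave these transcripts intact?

You cannot tell yet. Tryptophan-free medium can give persistence and a hundredfold rise in trpRBA without the downstream loss in ytgCR that harsher starvation produces. Sequencing inherits that problem from the culture. Add 120 µM indolmycin in tryptophan-free medium, with a vehicle control, and confirm with titrated interferon-gamma. Divide downstream by upstream coverage, and require ytgD:ytgA to fall against controls before believing any flat profile. The evidence comes from just one gene in serovar L2, so inspect ytgCR itself too. Your positive control must show the very effect you are seeking.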